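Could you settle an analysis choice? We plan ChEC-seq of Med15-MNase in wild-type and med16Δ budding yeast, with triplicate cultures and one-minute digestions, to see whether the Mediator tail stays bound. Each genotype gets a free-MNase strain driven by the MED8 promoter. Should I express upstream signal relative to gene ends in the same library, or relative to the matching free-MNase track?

Your second option uses a baseline made by the very cells you are perturbing. Whenever a baseline responds to the perturbation, its movement gets credited to the thing being measured. Immunologists meet this when knockout and normal B cells share a mouse: a stronger knockout slows its neighbours, so the gap exaggerates its own gain.

A Mediator deletion can likewise alter how much free MNase is made and how readily it cuts, and depth scaling needn't remove the difference. If the control's upstream signal doubled, a tail that stayed put would appear to have lost half its binding.

Blot both the fusion and free MNase across genotypes, and overlay the scaled control tracks. If either comparison differs, take your first option, since gene ends are accessible, should lack Mediator and see the same enzyme dose. Divide the signal in the 500 bp upstream of each start site by that in the 500 bp centred on the gene's end site, and compare log2 ratios across gene sets. Score free MNase identically, but only display it alongside as a negative control.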